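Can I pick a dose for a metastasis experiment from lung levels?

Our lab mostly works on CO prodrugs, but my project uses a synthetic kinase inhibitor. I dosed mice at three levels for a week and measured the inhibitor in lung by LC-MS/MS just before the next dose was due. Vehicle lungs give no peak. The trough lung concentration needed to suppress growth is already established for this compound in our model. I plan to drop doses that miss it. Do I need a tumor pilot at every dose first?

Advance the lowest tolerated dose that reliably reaches your established lung concentration, and skip the extra pilot at every dose.

Selecting on tissue levels goes wrong with something like a slow CO donor because the body makes the substance being measured. The assay sees a large native pool, and an active dose may add less than the variation between animals. Those doses have to be chosen by biological response against the CO-depleted compound. Mice do not make your inhibitor, and your vehicle lungs have no peak, so your measurement reflects delivered drug. You also already know what concentration goes with a response.

The routine checks are enough. Prepare standards in blank lung homogenate, include an internal standard, and make sure the target lies within the quantifiable range. Plot individual troughs against that target, since an adequate mean can include underexposed mice. Review weights and clinical signs, discard doses that fall short or are poorly tolerated, and take the lowest remaining one into your efficacy experiment.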